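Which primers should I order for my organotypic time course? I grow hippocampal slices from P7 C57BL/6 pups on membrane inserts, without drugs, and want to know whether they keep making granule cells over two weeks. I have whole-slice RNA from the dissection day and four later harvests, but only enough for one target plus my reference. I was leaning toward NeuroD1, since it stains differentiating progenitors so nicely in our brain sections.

Order DCX as your one target. Despite its specificity in vivo, bulk NeuroD1 can sit near its starting level for two weeks in cultured slices while granule cell production drops about 90%, giving false reassurance.

Take ΔCt as DCX Ct minus reference Ct, then plot 100 × 2^−(ΔCt − mean dissection-day ΔCt). In untreated slices, DCX roughly halves by day 3 and later reaches 20–30%, as does Hes5. That understates the loss of new neurons. Evidence for these figures is limited, so confirm the trend with BrdU/Prox1 counts in sister slices.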